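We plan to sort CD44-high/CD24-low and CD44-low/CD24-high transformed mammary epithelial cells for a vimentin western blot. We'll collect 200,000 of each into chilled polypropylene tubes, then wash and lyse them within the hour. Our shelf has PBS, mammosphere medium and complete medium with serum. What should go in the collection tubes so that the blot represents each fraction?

Whatever surrounds purified cells before a measurement can change the population, provided that they have time to grow, differentiate or die off.

That matters when these fractions are expanded on plastic. Mammosphere medium can allow the stem-like one to produce epithelial CD44-low/CD24-high cells over two weeks while the other dies, whereas supplemented medium with 10% serum can keep both for about a month. Labs don't all agree, so test it if you take up culturing them.

An hour in a cold tube allows no attached growth and no new progeny. Collect both into cold complete medium as usual, wash twice in cold PBS to remove medium proteins, and lyse.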